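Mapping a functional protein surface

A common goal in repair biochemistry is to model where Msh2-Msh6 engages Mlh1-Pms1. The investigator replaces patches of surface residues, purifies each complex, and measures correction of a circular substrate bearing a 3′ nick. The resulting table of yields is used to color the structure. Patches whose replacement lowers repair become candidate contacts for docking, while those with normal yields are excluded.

Each yield arises from a chain of recruitment, incision, excision and resynthesis, usually in a buffer chosen because wild type performs well in it. At 100 mM KCl, a complex with impaired endonuclease activation may complete that chain at the normal yield while remaining fully dependent on Mlh1-Pms1. An important patch would then be excluded, and the docking would inherit the error.

No patch should therefore be dismissed on one salt concentration. First calculate total salt as Σ(salt concentration of each addition × its volume)/reaction volume, including the protein stocks. Next, assay every mutant alongside wild type at 100 and 140 mM, measuring both repair and direct nicking at each total. Subtract background, normalize to wild type at the same salt, and average at least three experiments. Retain any patch whose relative activity declines as salt increases.

The value of 140 mM rests on sparse evidence and should be reduced if it weakens wild type. Patches that pass throughout should also be tested genetically, because salt cannot be trusted to reveal functions that the reaction does not require.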